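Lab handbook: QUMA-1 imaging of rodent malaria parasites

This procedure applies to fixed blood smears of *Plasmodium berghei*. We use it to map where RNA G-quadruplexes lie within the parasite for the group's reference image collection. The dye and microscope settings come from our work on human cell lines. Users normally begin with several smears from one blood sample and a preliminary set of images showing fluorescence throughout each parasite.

Find out which nucleic acid is glowing before labelling any image as RNA. In fixed *P. falciparum*, QUMA-1 seems to lose the selectivity it shows in human cells, with much of the signal coming from nuclear DNA. That evidence is slim, and extending it to *P. berghei* is an inference from their similarly small cells and A/T-rich genomes. These steps test it directly.

1. **Permeabilise five matched smears.** Assign them to buffer only, DNase, RNase, double digestion and no stain. The buffer smear accounts for losses during handling, and the unstained smear gives the background.

2. **Digest for one hour at 37°C.** Use about 0.12 U/µl DNase, RNases A plus T1, or both, as assigned. This step matters most, since appearance alone cannot distinguish dye on DNA from dye on RNA.

3. **Apply 1 µM QUMA-1 and DAPI to all but the unstained smear.** DAPI marks the nuclei. If they remain bright after DNase, repeat the digestion, or leftover DNA may be mistaken for RNA.

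4. **Group parasites by stage and image at constant settings.** Mature parasites hold more DNA and may be brighter for that reason alone. Record nuclear and cytoplasmic values separately where you can resolve them, because a single outline merges the sources.

5. **Estimate each enzyme's effect.** The sensitive fraction is (buffer-only − digested)/(buffer-only − unstained). Treat it as a rough check on this preparation, and do not reuse it as a correction factor.

6. **Inspect the double digest.** Anything above background points to unfinished digestion or nonspecific staining.

7. **Annotate only RNase-sensitive, DNase-resistant staining as candidate RNA quadruplexes.** This does not establish folding in live cells. File images lacking these controls as dye fluorescence that may include considerable DNA signal, since they cannot establish RNA quadruplex location or amount.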